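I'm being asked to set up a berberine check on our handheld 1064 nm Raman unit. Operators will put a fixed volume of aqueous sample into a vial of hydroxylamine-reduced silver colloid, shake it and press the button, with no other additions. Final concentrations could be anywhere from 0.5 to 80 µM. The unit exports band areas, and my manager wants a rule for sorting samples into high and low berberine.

The natural first attempt is a threshold, with anything bright counted as high. That would call my most concentrated samples low. Berberine's signal on this colloid peaks near 1 µM and drops to a low plateau at 10–100 µM, with a similar shape at 532, 785 and 1064 nm.

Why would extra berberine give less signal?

The cause is unsettled. Aggregation changes with dose, and the aggregates formed near 1 µM may enhance best. Alternatively, excess berberine may pack onto the silver in ways that alter the hotspots. My procedure needn't depend on either idea.

I'll scan 0.1, 0.5, 1, 5, 10 and 100 µM on the handheld, comparing one resolved band with one colloid batch and equal delays after mixing. Operators will then run closely spaced dilutions of each sample, adding the same volume to a fresh vial each time. One large dilution could skip the peak and resemble an ordinary decline. A steady fall from the first step means we calibrate in that range. A rise or flat response means we map the curve before assigning high or low.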